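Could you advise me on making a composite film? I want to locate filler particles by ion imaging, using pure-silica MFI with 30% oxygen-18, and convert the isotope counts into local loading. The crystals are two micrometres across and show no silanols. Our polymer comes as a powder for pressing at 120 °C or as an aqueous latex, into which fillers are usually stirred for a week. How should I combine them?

Most people would ask whether the tracer will stand out, but 30% against a natural background of 0.2% is ample contrast.

I would think harder about your conversion, which assumes that a solid keeps its own atoms during processing. In a liquid that shares an element with it, a solid may trade atoms as bonds open and close again. A little liquid getting inside is enough, provided it keeps being renewed from outside. The structure survives while its isotope content drifts towards that of the bath.

Your bath would be the water in the latex. The particles would emerge with less oxygen-18, and a conversion based on 30% would understate the loading. In plain water, expect MFI to lose about a third of its label in a week of stirring. The figure in latex may differ.

Being hydrophobic and free of detectable silanols does not stop a pure-silica zeolite from exchanging oxygen with liquid water, even at room temperature. Nor would unchanged diffraction or silicon-29 spectra clear it. So dry both powders, blend them and press the film, working out the conditions with unlabelled filler. If only the latex gives a usable film, first put a small labelled portion through the same stirring time and drying. Recover it, measure its isotope ratio against untouched powder, and base your conversion on that value.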